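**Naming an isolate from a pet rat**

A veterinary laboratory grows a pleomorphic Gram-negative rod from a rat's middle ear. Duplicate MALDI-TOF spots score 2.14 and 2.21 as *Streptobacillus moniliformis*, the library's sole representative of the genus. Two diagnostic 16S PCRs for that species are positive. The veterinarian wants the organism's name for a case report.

Writing "*S. moniliformis*" would claim a species when these results establish only the genus. An unlisted relative with roughly 90% genome identity can reach 2.0 and pass both PCRs, although more distant streptobacilli score poorly.

Record "*Streptobacillus* sp." Name the species once a concatenated *groEL*, *recA* and *gyrB* tree places the isolate among the type strain and confirmed members, or average nucleotide identity to the type strain clears 95–96%.

Evidence for this error is limited and differs among laboratories. Check whether your own library rejects the closest relative.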